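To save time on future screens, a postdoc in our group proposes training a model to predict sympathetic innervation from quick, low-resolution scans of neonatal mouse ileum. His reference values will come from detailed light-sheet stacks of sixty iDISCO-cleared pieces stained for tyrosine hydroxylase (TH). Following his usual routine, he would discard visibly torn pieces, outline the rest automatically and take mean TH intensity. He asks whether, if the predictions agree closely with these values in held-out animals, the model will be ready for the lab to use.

Close agreement would show that the model reproduces the reference values, so those values need attention first. Cleared neonatal mouse ileum can lack part of its outer wall, including the myenteric plexus, without looking torn. Its incoming axon bundles also fluoresce intensely. The proposed routine lets both into the training labels, and a model could score well by learning how much bundle is attached. Held-out animals would not expose this, because their labels would be made the same way.

The concern is based on what is visible in images, and the size of the resulting error is unmeasured. Bundles may inflate a label. Missing plexus may reduce it, but dim muscle is lost too, so a mean could also hold steady or rise. Dropping extreme values or applying a fixed adjustment is therefore no substitute for looking at the anatomy.

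He should prepare the labels as follows:

1. Generate a 3D tissue surface from the autofluorescence in each of the sixty detailed stacks, including those that look flawless.
2. Examine the whole exterior for missing outer wall and exposed submucosal plexus.
3. Accept only regions where both plexuses are complete, and drop any piece that has no such region.
4. Erase incoming bundles, mucosa and gut contents from the accepted volume.
5. Calculate each label as summed TH intensity divided by retained wall volume.
6. Transfer the same mask to the matching quick scan, so that input and label describe the same tissue.

Future samples will need the same inspection and trimming, since training on complete wall does not teach a model to recognise incomplete wall. He should count that labour when estimating the time saved.

My recommendation is to postpone training until all sixty stacks have been reviewed, then fit and evaluate the model on the trimmed regions and their new labels.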